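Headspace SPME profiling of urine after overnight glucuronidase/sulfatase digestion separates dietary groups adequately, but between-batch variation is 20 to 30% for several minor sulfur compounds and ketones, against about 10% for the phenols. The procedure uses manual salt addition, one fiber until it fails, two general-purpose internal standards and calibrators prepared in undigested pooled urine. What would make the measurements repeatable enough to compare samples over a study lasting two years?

The biggest gain should come from isotope-labeled standards for the troublesome sulfur compounds and ketones, because two general standards cannot track their responses to fiber wear and matrix competition. Add them before digestion if they survive it, and keep that timing fixed.

I would also make these changes:

- Prepare calibrators in digested pooled urine, allowing for its background, so that they match the samples. Set ranges and spikes from digested levels too, since snail enzyme can raise dimethyl trisulfide, methional and damascenone tenfold or more despite their having no obvious conjugation site.
- Fix the digestion time, pH and temperature, use sealed vials, and reserve one enzyme lot. Include an enzyme blank, since digestion can introduce or generate these compounds.
- Replace fibers on QC criteria or a schedule, initially every 50 to 80 injections, and overlap old with new.
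- Use preweighed salt, about 0.3 g per mL, and automate extraction timing.
- Freeze enough single-use QC aliquots at −80 °C for the whole study. Run one every eight to ten samples for drift correction, with a second pool to verify it.

To see where effort will pay, compare separately digested aliquots with frozen portions of one bulk digest over several batches. If only the separate digests vary, digestion is responsible. Otherwise, concentrate on the SPME step.

Balance dietary groups within every batch and check storage stability. Aim for between-batch variation below 15%, and treat compounds remaining above 20% as semiquantitative.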